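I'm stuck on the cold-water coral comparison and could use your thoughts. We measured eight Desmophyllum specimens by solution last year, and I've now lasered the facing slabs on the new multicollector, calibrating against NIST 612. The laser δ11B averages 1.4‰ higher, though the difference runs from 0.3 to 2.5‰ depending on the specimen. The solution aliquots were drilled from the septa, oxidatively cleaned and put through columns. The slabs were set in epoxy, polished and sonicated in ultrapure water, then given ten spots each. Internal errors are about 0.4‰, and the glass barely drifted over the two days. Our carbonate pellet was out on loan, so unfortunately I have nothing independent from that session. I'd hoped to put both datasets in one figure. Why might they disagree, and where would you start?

My best bet is that the laser and drill sampled different proportions of skeletal material, possibly with a calibration offset on top. In Desmophyllum, the centres of calcification are several per mil lighter than the surrounding fibrous aragonite. Drilling mixes the two, whereas spots tend to go on clean fibres. That would explain both the higher laser values and the variation between specimens.

I'd start by photographing the pits in reflected light and classing them as fibres, centres or mixed. If the specimens with the most fibre-only spots show the largest offsets, sampling is the likely cause. Transects across the full septum, opposite the drill sites and weighted by boron signal, should then come closer to the solution values.

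Next is a bias between glass and carbonate, especially at different spot sizes. If yours is a Neoma MS/MS with a nanosecond laser, a wider spot on the coral than on the glass can push δ11B high, whereas older instruments tend to read low. Stable 612 only shows that drift was small. When the pellet returns, run it with three corals spanning the offsets, first at your original settings and then with the same spot diameter, fluence and repetition rate as the glass. If you have spare cleaned powder, press and ablate that too. Agreement with its solution value points to the slabs, while an offset that persists at matched settings calls for calibrating against carbonate. Scattered calcium ions near mass 10 usually bias results low, so they fit poorly.

The third possibility is contamination, since only the solution aliquots were oxidatively cleaned. Look for odd boron signals near cracks, epoxy or the start of each ablation. If you find them, repolish one slab, treat it with dilute buffered peroxide, rinse well and pre-ablate before remeasuring. Should none of this settle it, micromill beside the pits and run that powder by solution.

You can still make the figure. Plot laser against solution with a 1:1 line, show the individual spots, and state that the session had no carbonate check. I wouldn't subtract the 1.4‰, since some of it may be real.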